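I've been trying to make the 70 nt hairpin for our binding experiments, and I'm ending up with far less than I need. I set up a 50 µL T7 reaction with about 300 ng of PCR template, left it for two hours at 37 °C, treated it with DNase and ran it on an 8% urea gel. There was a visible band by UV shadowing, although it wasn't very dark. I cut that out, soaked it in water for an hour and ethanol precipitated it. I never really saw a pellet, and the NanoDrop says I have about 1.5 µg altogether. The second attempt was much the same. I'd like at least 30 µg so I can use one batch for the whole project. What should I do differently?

You're probably making too little RNA, given the faint band, then losing much of it during recovery.

- Scale to 500 µL with 5 to 10 µg template, 4 mM each NTP, 25 mM MgCl2, fresh DTT and pyrophosphatase, and incubate for four hours.
- Crush the slice and rotate overnight at 4 °C in 0.3 M sodium acetate (pH 5.2) with 1 mM EDTA, then elute again.
- Filter, add glycogen and three volumes of ethanol, chill, and spin for 30 minutes at top speed. Precipitation needs that acetate.

Try 20 µL first and compare crude and recovered RNA on a gel. If the crude band stays weak, check that the transcript starts with G and the promoter has a few extra bases upstream, then try a high-yield kit for short transcripts.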